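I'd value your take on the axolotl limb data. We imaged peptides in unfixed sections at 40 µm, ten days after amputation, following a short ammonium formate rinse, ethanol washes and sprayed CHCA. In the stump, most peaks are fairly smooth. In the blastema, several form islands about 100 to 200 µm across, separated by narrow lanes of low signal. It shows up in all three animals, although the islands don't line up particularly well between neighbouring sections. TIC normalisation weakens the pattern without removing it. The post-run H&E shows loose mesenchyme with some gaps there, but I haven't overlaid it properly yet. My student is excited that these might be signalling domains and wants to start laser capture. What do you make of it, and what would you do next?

I think these are most likely fragments of cracked tissue, and I'd hold off on laser capture. Blastema is loose and watery, so capillary forces can split it as it dries after washing while the denser stump stays intact. That would explain the narrow lanes, the H&E gaps and the recurrence in all three animals. Real domains of 100 to 200 µm should persist between neighbouring sections, and TIC normalisation cannot correct for missing tissue.

You can probably settle it with what you have.

- Overlay the H&E on the unnormalised ion images. Lanes that follow gaps, especially gaps with matching edges, indicate cracks. Check any pre-acquisition images too, since staining can add damage.
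- Compare many peaks, including ubiquitous ones such as histone or actin fragments. If all fall together, the pattern is physical. Stronger matrix peaks in the lanes suggest bare slide.
- Mask the gaps and edge pixels, then see whether the islands differ in composition from one another.

Next, photograph a spare section after mounting, in the last wash, after drying and after spraying. If it cracks on drying, switching between nitrogen and a desiccator is unlikely to cure it. Take a fresh section through graded ethanol to absolute and, without letting it dry, into CO2 critical point drying, which avoids a receding liquid surface. EM facilities often have a dryer, or try hexamethyldisilazane if you lack access. Neither is assured in axolotl, so compare adjacent sections, checking that cracking falls and peptide signal survives in place. Try omitting the aqueous rinse as well, since it can swell unfixed tissue. Holes present straight after cutting suggest ice damage and call for faster freezing. If the tissue is continuous beneath the lanes, inspect the matrix and spray a peptide standard to reveal uneven ionisation.

I'd be persuaded by peptide-specific domains in intact tissue that continue through serial sections, survive a change in preparation and ideally show up by immunostaining or HCR. The overlay is a good first job for your student, and the comparison of blastema with stump may still be valuable once the gaps are masked.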